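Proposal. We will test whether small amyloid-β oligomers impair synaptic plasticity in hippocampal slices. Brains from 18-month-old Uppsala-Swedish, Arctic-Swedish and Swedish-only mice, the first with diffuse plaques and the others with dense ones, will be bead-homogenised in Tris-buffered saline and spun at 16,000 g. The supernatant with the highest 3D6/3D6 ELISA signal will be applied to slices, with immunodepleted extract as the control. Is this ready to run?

Review. The proposal lets a separation step define its active ingredient. What lands in a collected layer depends on physical state as well as abundance, so that layer can misrepresent its source. When bacterial surfactants are extracted into solvent, for example, the wrong acidity produces a middle layer that probably traps product, and a productive culture looks poor.

Here the pellet is the trap, and it probably holds dense cores much better than diffuse deposits broken up by the beads. The selection rule should therefore pick Uppsala-Swedish extract, largely for its big aggregates. Any impairment would be credited to small oligomers, and immunodepletion would not expose the error, because it can remove both.

Please choose the tissue and the spin as a pair. The diffuse-plaque line leads at 16,000 g despite its lower total Aβ, but comes last at 100,000 g. For this purpose, start with Arctic-Swedish or Swedish-only brain and clear the extract at 100,000 g. Assay dilution series before and after that spin, select on the signal that remains, and prepare both the treatment and its depleted control from that fraction.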